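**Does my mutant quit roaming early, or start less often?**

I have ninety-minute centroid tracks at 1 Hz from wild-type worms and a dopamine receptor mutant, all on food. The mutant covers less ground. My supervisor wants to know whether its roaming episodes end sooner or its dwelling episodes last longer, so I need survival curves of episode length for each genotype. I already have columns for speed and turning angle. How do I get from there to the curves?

**Best answer**

Define the episodes with a hidden Markov model that uses Student's t emissions, a shared covariance and a fixed switching penalty. Default Gaussian emissions let one freak frame force a state change, even with log speed. Every false change cuts an episode into pieces, so a mutant that merely twitches more or tracks worse can appear to have shorter episodes.

1. Drop the angle column, which mostly reflects reversals and becomes noise at low speed. Set r = 1 wherever consecutive velocities satisfy v₁·v₂ < 0.
2. Add acceleration, |v₂−v₁|/Δt, switching to |v₂+v₁|/Δt on flagged frames. Its correlation with speed helps identify dwelling.
3. Track an immobilized worm to measure noise, then form x from asinh(value/noise) of speed and acceleration.
4. Give each state a mean μ and reversal probability p. With covariance C, code the following:

   `S = 0.6*C`

   `q = (x-mu)' * inv(S) * (x-mu)`

   `L = p^r * (1-p)^(1-r) * det(S)^(-0.5) * (1+q/5)^(-3.5)`

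5. Lock the switching probability at Δt/τ. Starting with τ = 86,400 s is reasonable, because sustained evidence still produces minute-long episodes.
6. Fit a single state to both genotypes together and split it into a slower and a faster copy. Run forward-backward, update p, μ and the pooled C as posterior-weighted moments, and repeat until stable.
7. Do just one unconstrained pass to obtain state-specific covariances and transition rates.

Now label frames by their most probable state and build your curves. Treat episodes cut off by the recording as incomplete, and use worms as your replicates.

Episode lengths can move severalfold with τ, so report it and check that the genotype difference survives other values, including 300 s. A refit on time-shuffled features should show hardly any switching. Finally, fit animals separately too, because a mutant that roams more slowly can look like one that roams less under common definitions.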